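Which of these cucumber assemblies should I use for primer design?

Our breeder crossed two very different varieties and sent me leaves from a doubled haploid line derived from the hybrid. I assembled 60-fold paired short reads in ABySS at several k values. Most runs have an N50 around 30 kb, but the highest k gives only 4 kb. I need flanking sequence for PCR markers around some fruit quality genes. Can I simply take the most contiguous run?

You can, after routine quality checks.

A sudden loss of contiguity is more worrying when the sequenced individual is a diploid with around 1% heterozygosity or higher. Its alleles may assemble separately, adding redundant fragments while real sequence goes missing. You would then judge the runs by mapping reads back and checking for depressed SNP density and depth.

You sequenced a doubled haploid, though. Its two chromosome sets are essentially identical, however different the original varieties were, so there are no divergent alleles to split. The poor run most likely reflects thin k-mer coverage, since each read supplies fewer k-mers as k rises.

Take the run with the best N50, provided its BUSCO completeness is comparable to the others, and remove contaminant and organelle contigs. Find your genes by similarity search, and confirm that read pairs map consistently across the flanks. Design primers outside repeats and gaps, search them against the whole assembly for second binding sites, and test them on DNA from the line and both parents.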